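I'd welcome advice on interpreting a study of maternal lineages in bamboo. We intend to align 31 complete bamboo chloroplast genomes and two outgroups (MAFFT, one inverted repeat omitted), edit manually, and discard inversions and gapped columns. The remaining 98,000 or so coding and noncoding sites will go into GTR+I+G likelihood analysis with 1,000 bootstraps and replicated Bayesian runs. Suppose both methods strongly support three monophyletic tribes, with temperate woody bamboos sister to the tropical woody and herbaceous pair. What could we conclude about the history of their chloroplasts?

The natural reading is that each tribe has its own chloroplast lineage, and that tropical woody chloroplasts share a more recent ancestor with herbaceous ones than with temperate woody ones.

Could the noncoding sites distort this? Chloroplast genes and spacers are inherited together as essentially one locus, so they share a genealogy. To produce a strongly supported wrong tree, the spacers would need a systematic error, such as saturation or widespread misalignment. Bamboo chloroplast genomes differ by only a few percent, far short of saturation, and removing inversions and gapped columns takes out the main sources of false similarity. Your model also allows for faster sites. Here the noncoding sequence mainly adds useful variation.

The reading therefore holds. You could conclude that the sampled chloroplasts form three tribal lineages, with the temperate woody lineage splitting from the common ancestor of the other two. In their maternal history, which is what these genomes record, woody bamboos do not form a single clade.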